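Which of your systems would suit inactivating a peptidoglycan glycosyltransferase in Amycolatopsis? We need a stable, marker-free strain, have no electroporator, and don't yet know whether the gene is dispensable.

I'd use a suicide vector carrying oriT, delivered by conjugation from E. coli ET12567/pUZ8002, to make an unmarked in-frame deletion. This needs no electroporator, although I can't confirm which catalogue system matches.

Use arms of about 2 kb, with apramycin selection if your strain is sensitive, and gusA in the backbone to reveal plasmid loss. Mate on SFM with 10 to 20 mM magnesium chloride, using young mycelium if sporulation is poor. Passage single crossovers without antibiotic, then check white colonies by PCR from outside the arms.

If you recover only wild type, repeat with a second copy integrated elsewhere. If another enzyme might substitute, also try selecting and resolving on L-phase medium (LPMA, 20% sucrose), since routine agar can miss viable wall mutants, though this may not apply in Amycolatopsis. Deletion only with the second copy suggests the gene is essential on the media tried, and inducible CRISPRi is then the better tool. If conjugation fails, try PEG-mediated transformation of mycelium or protoplasts.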